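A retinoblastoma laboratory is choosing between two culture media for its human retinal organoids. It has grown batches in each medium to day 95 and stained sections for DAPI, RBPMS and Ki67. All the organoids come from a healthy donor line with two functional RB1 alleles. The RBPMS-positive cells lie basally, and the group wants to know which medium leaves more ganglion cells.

A marker-positive count can be written as M = N + C, where N counts neurons and C counts tumor-like cone precursors sharing their marker. In RB1-deficient human retina, C can be large, so recovering N requires a cone marker read in the same cell.

These organoids have functional RB1, so that tumor-like population is absent. Hence C = 0 and M = N, given normal antibody specificity. Count RBPMS-positive cells as usual, sample both groups alike, and compare numbers per organoid. The existing panel is sufficient.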